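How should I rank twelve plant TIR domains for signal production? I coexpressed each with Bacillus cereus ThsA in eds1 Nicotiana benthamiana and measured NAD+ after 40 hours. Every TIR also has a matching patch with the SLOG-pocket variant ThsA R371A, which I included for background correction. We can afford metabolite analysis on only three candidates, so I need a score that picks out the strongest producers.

The natural first move is to divide each wild-type reading by its R371A partner, but that could hide your best candidates. R371A depletes NAD+ in these leaves with no producer, probably because the SLOG domain normally helps keep the enzyme off. Your denominator may therefore be tiny and noisy, and a strong producer could look no different from background.

Check by expressing R371A and wild type separately, without TIRs, at comparable protein levels. Lower NAD+ with R371A indicates autoactivity. Swapping pocket residues is no safe remedy, since other substitutions can do the same.

Then rebuild the score. Dilute each TIR strain until it neither lowers NAD+ nor kills alone, going below OD600 0.01 if necessary. Pair wild-type ThsA with each active TIR and, at the same dose, its catalytic-glutamate mutant. Calculate the score as 1 − (NAD+ with active TIR ÷ NAD+ with dead TIR). Confirm that depletion disappears with catalytically dead ThsA N112A.

Treat the top scores as a shortlist, because unequal TIR expression and readings near the assay floor can blur the order.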